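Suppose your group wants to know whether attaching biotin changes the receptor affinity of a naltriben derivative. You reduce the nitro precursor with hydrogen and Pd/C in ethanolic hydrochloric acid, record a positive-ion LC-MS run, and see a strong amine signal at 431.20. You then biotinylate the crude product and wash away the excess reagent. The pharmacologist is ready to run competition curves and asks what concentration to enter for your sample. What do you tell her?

You might divide the weight by the molecular weight and the volume, but that assumes you made one compound. Look at the acid you used. In HCl, a phenolic morphinan can emerge from hydrogenation carrying a chlorine, probably on its phenol ring. We tend to look only for over-reduction, two mass units up, because we think of palladium as removing halogens.

So reopen the amine data and add 33.96. Is there a peak at 465.16, normally resolved from the target, with 467.16 beneath it at a third of the intensity? If so, that amine could have accepted biotin too. Check the conjugate for the same shift and isotope pattern. A mixture would give her an apparent affinity that you could wrongly attribute to biotin alone.

This chemistry is sparsely documented, and your compound may escape it, which is why you measure. Remove any chlorinated conjugate, confirm purity, and then prepare her stock solution. Next time, reduce the free base using acetic acid in place of HCl, and check the amine before you couple it.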